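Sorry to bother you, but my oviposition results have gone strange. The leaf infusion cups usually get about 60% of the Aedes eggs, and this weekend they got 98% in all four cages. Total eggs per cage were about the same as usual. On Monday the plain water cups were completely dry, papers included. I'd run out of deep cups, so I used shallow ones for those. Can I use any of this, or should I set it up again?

Set it up again, as the shallow cups almost certainly explain the result. Aedes lay on damp surfaces just above water, so once the controls dried, the infusion was the only suitable site. Normal egg totals and the same shift in all four cages fit that, and give no reason to suspect your colony or infusion.

You can't use the 98% as a measure of preference or correct it, because you don't know when the cups dried, and cup shape differed too. Record the run as excluded for dried controls. The totals still count as an egg production record, and the eggs can go to the colony if you normally keep them.

For the repeat:

- Use identical deep cups with equal volumes and the same paper. If you're still short, run fewer cages at a time or buy matching disposable cups for both treatments.
- Use a fresh batch of gravid females, about three to four days after feeding, and your usual infusion age and strength.
- Put the infusion on the left in two cages and on the right in the others.
- Stand the papers in the liquid, mark the starting level and check it at collection.

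Run it midweek if you can, so you can check levels daily. Before another weekend run, leave a cup of water in the insectary for three days to confirm it lasts.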